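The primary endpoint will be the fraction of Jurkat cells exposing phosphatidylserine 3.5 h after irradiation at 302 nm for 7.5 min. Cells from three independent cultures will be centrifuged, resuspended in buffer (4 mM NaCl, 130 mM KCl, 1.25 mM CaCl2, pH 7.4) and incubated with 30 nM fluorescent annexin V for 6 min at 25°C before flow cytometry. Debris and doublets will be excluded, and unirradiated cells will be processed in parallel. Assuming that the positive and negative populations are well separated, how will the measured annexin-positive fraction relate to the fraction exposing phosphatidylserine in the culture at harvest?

Let's follow one cell. For 3.5 hours after irradiation it sits in medium, where it may activate caspases, shut down its flippases and scramble phosphatidylserine outward. We then spin it for a few minutes and resuspend it in roughly isotonic, potassium-rich buffer. It depolarizes within seconds, cools to 25°C and spends six minutes with annexin and enough calcium to support binding.

Could that buffer make it expose phosphatidylserine that was hidden at harvest? To change our count, a negative cell would have to scramble enough lipid within minutes to cross a clear gap between populations. That takes caspase activation or a large calcium rise. Depolarization supplies neither readily: Jurkat calcium entry is mainly store-operated, and depolarization reduces its driving force. High external potassium also opposes the potassium loss that accompanies apoptosis. An already positive cell might become brighter, through tighter binding or extra sites, but we still count it once. The unirradiated cells would reveal any general induction by the buffer.

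Could our cell simply progress through apoptosis while waiting? It could, but perhaps fifteen minutes of handling, mostly below 37°C, is short against 3.5 hours. Only the few cells already on the verge should cross over, provided we acquire promptly.

We should therefore expect the annexin-positive fraction to closely match the fraction exposing phosphatidylserine at harvest. The buffer may change how bright the positives are, but with well-separated populations it should not appreciably change how many there are.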